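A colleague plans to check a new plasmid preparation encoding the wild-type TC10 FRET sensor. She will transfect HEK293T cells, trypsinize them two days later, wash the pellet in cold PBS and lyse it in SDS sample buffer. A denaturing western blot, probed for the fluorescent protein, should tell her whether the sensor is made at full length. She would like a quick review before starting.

Harvesting would deserve attention if she were measuring activity. In HEK293T cells, this sensor reads almost fully active in fixed, attached monolayers but at baseline in starved, trypsinized, chilled suspensions, where a GTPase-activating protein would have no signal left to lower.

Her readout, however, is size on a denaturing gel, and the sensor is the same length whether TC10 is active or inactive. She should harvest as planned, run the lysate beside a molecular weight ladder and compare the band with the size expected for the complete sensor.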